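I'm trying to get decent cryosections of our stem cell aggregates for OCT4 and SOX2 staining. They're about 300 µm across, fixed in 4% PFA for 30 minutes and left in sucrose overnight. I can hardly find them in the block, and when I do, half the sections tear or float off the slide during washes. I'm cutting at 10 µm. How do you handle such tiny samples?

I'd concentrate the aggregates in a small, marked spot and dry the sections well onto charged slides.

- To find them, let 30 to 50 sink in 30% sucrose, transfer with a BSA-coated wide-bore tip, and settle them in a drop of colored OCT in a small mold before topping up.
- To reduce tearing, remove excess sucrose and allow 30 minutes in OCT before freezing in dry ice-cooled isopentane. Cut 12 to 14 µm at about −20°C with a fresh blade.
- To keep sections attached, use Superfrost Plus slides, air-dry for an hour, and wash flat inside a hydrophobic barrier.

If they still scatter or tear, embed in 7.5% gelatin with 10% sucrose before freezing. Try skipping heat retrieval, which lifts sections and is often unnecessary after such brief fixation.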